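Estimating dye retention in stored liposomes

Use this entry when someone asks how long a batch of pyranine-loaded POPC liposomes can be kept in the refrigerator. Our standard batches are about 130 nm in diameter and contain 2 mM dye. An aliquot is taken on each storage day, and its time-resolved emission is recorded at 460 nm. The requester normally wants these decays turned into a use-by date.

1. Gel-filter a portion on day zero and measure it at once. This defines full retention, which any external dye would obscure.

2. Record free pyranine at the same pH in the same buffer. This defines complete release. Do not assume the two references are interchangeable because the interior is mostly water. Trapped dye transfers protons about half as fast, probably through membrane contact.

3. Fit the early decays with the instrument response, floating the rates from 5 ns⁻¹ for trapped dye and 9 ns⁻¹ for free dye. The gap is not well established across buffers and lipids, so confirm it before continuing.

4. Model stored samples as I(t) = aI_trapped(t) + bI_free(t), using references normalized to initial amplitude. A rising b/(a + b) suggests leakage. It is a signal fraction, since the populations may differ in protonation.

5. Refilter a drifting sample before setting the date. Recovery of the slow decay points to escaped dye.

6. Draw no conclusions about surface proton transfer during ageing. Enclosed dye reports it poorly, so use a lipid-anchored probe for that purpose.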